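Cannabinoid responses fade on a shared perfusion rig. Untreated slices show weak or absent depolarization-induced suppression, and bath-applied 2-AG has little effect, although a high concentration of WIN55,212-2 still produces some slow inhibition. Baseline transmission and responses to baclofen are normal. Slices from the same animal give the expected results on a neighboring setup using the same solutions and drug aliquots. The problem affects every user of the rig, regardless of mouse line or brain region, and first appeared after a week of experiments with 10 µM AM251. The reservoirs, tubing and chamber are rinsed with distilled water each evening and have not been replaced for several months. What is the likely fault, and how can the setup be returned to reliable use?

The likely fault is AM251 carryover. It is very lipophilic, soaks into tubing and seals, and leaches back at concentrations sufficient to block CB1. Water will not remove it. High WIN concentrations can partly overcome the block, and baclofen acts through a different receptor.

- Replace all tubing, including pump tubing, along with plastic reservoirs, manifolds, valves, chamber sealant and the slice anchor.
- Wash glass and metal parts, including the objective tip and inline heater where compatible, with detergent, several changes of ethanol and plenty of water. Ethanol can craze acrylic, so an acrylic chamber is best replaced.
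- Flush with 0.1 to 0.5% fatty acid-free BSA for an hour, then rinse thoroughly.

For confirmation before dismantling, pass ACSF slowly through the old lines and apply it on the neighboring rig through disposable tubing. Loss of suppression shows a transferable inhibitor, although that chamber will then need cleaning too.

Accept the rig once depolarization-induced suppression and a submaximal WIN response match the neighboring setup in slices from the same animal. If they do not, bypass the remaining original parts one at a time.

In future, use dedicated PTFE lines and glass reservoirs for antagonists, rinse with ethanol after use, and keep AM251 to 1 to 2 µM. Flag all cannabinoid data collected on this rig since that week, including the controls.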